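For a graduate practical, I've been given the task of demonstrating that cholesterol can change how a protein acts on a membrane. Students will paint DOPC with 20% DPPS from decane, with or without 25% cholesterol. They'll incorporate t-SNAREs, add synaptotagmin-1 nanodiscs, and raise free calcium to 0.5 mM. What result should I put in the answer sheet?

This demonstrates the removal of an obstacle, so the obstacle must first be installed. If the substance that creates it can't dissolve in the liquid used to apply it, the baseline is wrong and there may be little left to remove.

The obstacle here is the packing of DPPS, which decane delivers poorly. Students would probably face collapsing membranes or too little DPPS, and might decide that cholesterol makes no difference. Handing them DOPS would make painting easy, but would take away the barrier beforehand.

I'll rewrite the preparation so that both mixtures begin as 30 mM suspensions in water. Students will mix 5 µL with 1 µL of t-SNARE liposomes and leave it over the aperture in a vacuum desiccator for an hour. They'll fill the cup, press its top to unblock the hole, fill the outer chamber, and reseal with plain decane. The sheet can then predict no detectable calcium effect with DPPS alone. Cholesterol removes the insertion barrier and should restore a response, which I'll confirm in a rehearsal using this preparation.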